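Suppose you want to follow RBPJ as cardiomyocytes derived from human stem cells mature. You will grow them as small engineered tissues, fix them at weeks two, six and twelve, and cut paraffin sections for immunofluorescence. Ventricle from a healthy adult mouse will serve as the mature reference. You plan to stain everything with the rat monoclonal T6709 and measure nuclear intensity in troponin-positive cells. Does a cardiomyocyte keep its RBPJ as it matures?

Build this time course on a total-RBPJ antibody, and run T6709 beside it before trusting that clone with any stage.

Look at your mature reference to see why. Resting adult mouse heart contains RBPJ in both myocytes and non-myocytes, yet its sections are nearly blank with T6709. Injure the heart and T6709 stains strongly, while total-RBPJ staining hardly moves. Forcing Notch activation in cardiomyocytes also brings the signal up, and the clone presumably recognizes RBPJ in its Notch-activated complex. With T6709 alone, your reference could persuade you that mature cells have discarded a protein they still contain.

Now, laboratories do not all get the same result, and your engineered human tissue may or may not behave like mouse heart. So here is what you do.

First, get Cell Signaling's rabbit monoclonal against total RBPJ. I believe the clone you want is D10A4, which you will also find under the name anti-RBPSUH.

Second, cut adjacent sections from unstimulated tissues at each age and from the mouse ventricle. Set aside sections that will receive no primary antibody, and add RBPJ-knockout material if you can get it.

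Third, for the rabbit antibody, perform heat retrieval at pH 9, block in 5% BSA, and incubate overnight at 4 °C at 1:300 or 1:2,000. Stain the neighbouring sections with T6709, and detect each primary with its matching secondary.

Fourth, and this matters most, compare the troponin-positive cells across each pair of sections. Nuclei that stain specifically with the rabbit antibody contain RBPJ, however dark they look with the rat clone. T6709 earns a place as a presence stain only if it also labels those cells clearly and specifically.

For this project, then, we pilot both antibodies and draw the maturation curve from the total-RBPJ signal.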